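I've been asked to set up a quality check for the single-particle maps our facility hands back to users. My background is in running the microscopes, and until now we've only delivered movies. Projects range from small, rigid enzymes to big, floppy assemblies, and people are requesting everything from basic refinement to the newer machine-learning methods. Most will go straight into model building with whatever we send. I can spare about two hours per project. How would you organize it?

I'd use one short checklist for everything, built around looking at the density, with an extra check for advanced methods. Require a conventional consensus refinement, unfiltered half-maps, masks and a processing history for every project.

Spend 20 minutes on scripted diagnostics from cryoSPARC or RELION: masked, unmasked and corrected FSC, directional and local resolution, and calibrated pixel size. Flag curves that never reach zero, tight masks and missing views.

Give the next 40 minutes to ChimeraX, inspecting the best and worst regions. Helices should be tubes at 7 Å, strands should separate around 4.5 Å, and many side chains should be clear by 3.5 Å. Dock a predicted model to check the hand, and lower the contour to look for streaks or structured solvent noise.

Reserve 40 minutes for focused, flexible or machine-learning results, which rigid enzymes will rarely need. Compare each with the consensus at matched filtering, and be suspicious if the rigid core looks worse. Ask whether training saw both half-sets, since that can inflate the FSC. Deformation methods such as 3D Flex may overfit solvent noise that a tight mask hides, so read their unmasked FSC out to Nyquist. If it has a high-resolution bump or plateau absent from a conventional focused refinement, tell users to use the flexible map only for mobile regions, filtered well short of the onset, and refine the full model against the focused map. Label enhanced maps, such as DeepEMhancer output, as visual aids.

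Use the last 20 minutes for a one-page report saying which map to refine against and where it supports side chains, backbone or only domain placement. Users going straight into building need that most. While learning, practise on EMDB entries at known resolutions, and have an experienced processor review your first few projects and any failures.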